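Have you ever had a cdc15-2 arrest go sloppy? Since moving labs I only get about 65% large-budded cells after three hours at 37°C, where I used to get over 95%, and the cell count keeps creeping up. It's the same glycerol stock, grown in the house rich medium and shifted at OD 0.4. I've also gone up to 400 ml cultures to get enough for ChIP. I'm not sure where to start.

Start with how fast the culture warms. In an air shaker, 400 ml can take an hour or more to reach 37°C, and cdc15-2 cells keep dividing until it gets close. Put a thermometer in a dummy flask to check. For the next run, filter or spin down the cells, resuspend them in prewarmed medium in a 2 litre flask, and use a shaking water bath.

To find the cause, shift 10 ml in a verified 37°C bath alongside your usual flask, and count sonicated samples hourly.

- If only the small culture arrests, it's slow warming or a shaker running cool. Adjust until the liquid itself reads 37°C.
- If both leak, suspect the house medium, since salt or other additives can weaken a ts phenotype. Try YPD made to your old recipe, with adenine if the strain is ade2.
- If it leaks in that too, you may have revertants or a contaminant. Restreak the stock and choose a colony that grows at 25°C but fails at 37°C.

Before crosslinking, look for over 90% large-budded cells and a flat cell count, and save a sample to confirm separated nuclei with DAPI. If you still fall short and the strain is MATa, synchronize with alpha factor at 25°C and release into 37°C medium.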